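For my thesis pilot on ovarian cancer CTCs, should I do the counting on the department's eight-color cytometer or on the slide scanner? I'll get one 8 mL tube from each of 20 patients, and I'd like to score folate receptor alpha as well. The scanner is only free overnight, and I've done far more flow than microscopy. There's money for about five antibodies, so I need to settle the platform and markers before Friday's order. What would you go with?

I'd use the slide scanner. You may find only a handful of CTCs per tube, and images let you distinguish cells from debris in a way that flow plots cannot. Overnight access suits fixed slides, which you can stain in batches.

After checking the scanner's filters, I'd order these, plus DAPI:

1. Pan-cytokeratin in Alexa Fluor 488 provides your main identifier.
2. EpCAM in the same channel helps catch cytokeratin-dim cells.
3. CD45 in Alexa Fluor 647 flags leukocytes.
4. CD66b, also in 647, flags CD45-dim granulocytes.
5. Folate receptor alpha goes alone in Alexa Fluor 555, using a clone validated for immunofluorescence.

Process blood within four hours, lyse the red cells and deplete CD45-positive cells if you can get beads. Otherwise, expect a dozen or more large-area adhesive slides per patient. Fix in 4% formaldehyde for ten minutes, then permeabilize. Count intact, nucleated, epithelial-positive cells lacking leukocyte markers, and score folate receptor afterward.

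Some CTCs carry CD45, so both the beads and this rule can miss them, though how often in ovarian cancer is uncertain. Tally single cells positive in both 488 and 647 separately as unconfirmed, and compare them with healthy blood.

Before using patient samples, run healthy blood with and without about 100 IGROV-1 cells to establish recovery and background, and ask an experienced user to help set the autofocus.

Choose flow only if the scanner cannot resolve four channels or you need to sort live cells.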